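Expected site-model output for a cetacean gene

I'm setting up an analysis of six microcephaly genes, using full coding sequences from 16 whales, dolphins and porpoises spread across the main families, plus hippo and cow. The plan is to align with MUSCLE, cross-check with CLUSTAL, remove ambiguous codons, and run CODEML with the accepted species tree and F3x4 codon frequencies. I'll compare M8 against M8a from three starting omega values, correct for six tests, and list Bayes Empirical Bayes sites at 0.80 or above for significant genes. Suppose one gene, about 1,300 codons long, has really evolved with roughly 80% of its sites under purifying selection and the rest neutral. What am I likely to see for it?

M8a fits a beta distribution of omega between zero and one, plus a class fixed at one. M8 lets that extra class exceed one. Your gene is well described by M8a, so the added freedom should mostly fit noise.

Expect nearly identical log likelihoods, with twice the difference often zero and usually below 2.71, the uncorrected 5% cutoff for the boundary mixture distribution. M8's extra class will probably have omega at or slightly above one. A false positive after correcting for six tests has a probability of roughly 1%. A few sites might reach 0.80 in the raw Bayes Empirical Bayes output by chance, but you would list none, because the gene will very probably be nonsignificant.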